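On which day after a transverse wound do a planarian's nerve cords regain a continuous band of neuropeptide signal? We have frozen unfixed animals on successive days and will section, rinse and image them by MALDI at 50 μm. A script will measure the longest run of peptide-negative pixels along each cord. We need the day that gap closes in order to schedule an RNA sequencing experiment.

Start from what makes a pixel negative. Its signal is roughly proportional to peptide concentration multiplied by the fraction of the pixel occupied by tissue. A fissure therefore reads like cord lacking peptide. If new tissue breaks most readily, closure will appear late.

Fissures can open as the rinse evaporates. The likely load is capillary pressure, P ≈ 2γ/r, for surface tension γ and pore radius r. Swapping nitrogen for a desiccator changes neither quantity. Making the pore fluid supercritical abolishes the interface, and with it P.

It follows that you should finish rinsing in isopropanol and load the sections, submerged in it, into a critical point dryer. Replace the solvent with liquid CO₂, purging for 4 min or more. Allow 4 min beyond 31 °C and 1200 psi, depressurize slowly and warmly to 550 psi, and vent before coating.

The protection is incomplete and has not been quantified. Compare photographs taken before rinsing and after drying, and mark damaged cords as unscorable. Estimate closure only from intact cords whose uninjured stretches show the expected peptides.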